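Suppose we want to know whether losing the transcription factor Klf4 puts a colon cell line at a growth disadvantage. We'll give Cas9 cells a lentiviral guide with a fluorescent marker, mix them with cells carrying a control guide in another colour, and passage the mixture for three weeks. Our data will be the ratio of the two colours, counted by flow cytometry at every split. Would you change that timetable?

I wouldn't. Timing would worry me if we were hunting for target genes by RNA-seq. In pooled mouse Hoxb8-FL progenitors, the Gata3 knockout signature shows on days 3 to 5 and is gone from day 7. Labs get differing results on such fading, so you'd compare early and late RNA yourself.

But look at our readout: we're counting competitors. If knockouts lose ground, that is the very thing we came to measure, and a disadvantage may emerge only after an initial burst of growth. We run all three weeks.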